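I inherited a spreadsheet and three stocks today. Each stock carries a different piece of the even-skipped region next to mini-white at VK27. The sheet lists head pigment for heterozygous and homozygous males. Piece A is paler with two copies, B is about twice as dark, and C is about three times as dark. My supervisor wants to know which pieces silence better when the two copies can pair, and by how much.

What would two copies give with no insert? Nothing in the sheet tells me. I cannot assume twice the pigment, because at some landing sites the bare reporter climbs several times higher than that. A shows qualitative evidence of pairing-sensitive silencing, but B and C could have it too.

So I first need the identical vector, without an insert, at VK27. A stock at another site would give me the wrong baseline. I'll grow it with the three lines and extract both zygosities afresh, taking 30 to 50 heads per sample from males of the same age.

For each piece, I'll divide its het/hom pigment ratio by the bare vector's het/hom ratio, carrying the errors from all four values. Anything clearly over 1 counts. If the vector turned out to rise ninefold, even C would score (1/3)/(1/9) = 3. If it rose threefold, C would score 1.

My final table will include the pigment values and control/test ratios for both zygosities. Today I can only say that A looks positive and that B and C are undetermined.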